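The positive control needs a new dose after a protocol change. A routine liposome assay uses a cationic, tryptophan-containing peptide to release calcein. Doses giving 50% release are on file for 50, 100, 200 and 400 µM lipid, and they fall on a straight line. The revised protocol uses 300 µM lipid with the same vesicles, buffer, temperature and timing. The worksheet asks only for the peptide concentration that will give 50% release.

Read the dose at 300 µM from the existing line, using dose = slope × lipid concentration + intercept, and confirm it on the next run.

Trouble arises when such a line is interpreted as binding. Its partition coefficient is only apparent and may be severalfold above a tryptophan-derived value, so finding bound peptide calls for separating free and bound emission bands. This worksheet asks only for equal leakage, within the measured range and under unchanged conditions. The line describes exactly that, so no spectra are needed.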